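A microbiologist would naturally trust an antibody sold for DNA:RNA hybrids to measure hybrids. On blots of bacterial DNA, however, S9.6 also recognises leftover double-stranded RNA. Only after digesting that RNA can the signal be properly assigned.

A plant physiologist might equally trust the final level of carbon-13 in leaf malate to reveal the photosynthetic pool. It can come out too large, probably because unrelated malate labels gradually. Each signal has a wider reach than its interpretation.

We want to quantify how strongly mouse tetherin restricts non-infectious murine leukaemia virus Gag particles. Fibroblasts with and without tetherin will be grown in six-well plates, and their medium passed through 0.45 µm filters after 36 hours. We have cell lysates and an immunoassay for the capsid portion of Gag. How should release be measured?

Ask what else the detector sees, because extra contributors matter most when little target remains.

| Total | Wanted | Also counted |
|---|---|---|
| Antibody spot | Hybrids | Double-stranded RNA |
| Labelled malate | Active pool | Probably slower pools |
| Filtrate antigen | Particles | Any free Gag |

If free Gag escapes while particles stay tethered, restriction will be understated. Here the separation calls for a centrifuge, in place of enzymes or kinetics.

With HIV-1 particles, most residual p24 may be non-pelletable, and 5–8-fold in medium can correspond to 20–40-fold in pellets. Even there labs disagree, so for mouse particles this is only a suspicion. To settle it, ultracentrifuge equal volumes through 20% sucrose and assay input, pellet and everything above it, checking recovery. If a smaller share pellets with tetherin, use the pellet ratio, adjusted for cellular Gag. Until then, regard the filtrate ratio as a likely lower bound.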